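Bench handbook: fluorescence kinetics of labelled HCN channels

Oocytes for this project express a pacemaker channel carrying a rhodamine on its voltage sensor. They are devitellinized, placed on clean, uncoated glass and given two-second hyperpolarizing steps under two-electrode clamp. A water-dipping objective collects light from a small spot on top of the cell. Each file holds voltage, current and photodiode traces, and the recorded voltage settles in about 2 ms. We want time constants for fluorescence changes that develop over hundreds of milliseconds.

A patch of membrane reaches its commanded voltage only as fast as current can flow through the solution outside it. When bare membrane is imaged where it presses on glass, as in total internal reflection microscopy, that path is nanometres high and charging lags. Such recordings need a thin, saline-filled cushion of high-molecular-weight polyethylenimine. Our light comes from the top of the cell, which faces open bath, so the standard procedure applies.

1. Keep using uncoated glass, because the membrane touching it lies outside the observed spot.
2. Check that the recorded voltage reaches its target in every sweep, since large currents can overload the clamp.
3. Correct for bleaching with sweeps taken at the holding potential, so that fading is not fitted as a slow component.
4. Average repeats and divide the change by baseline fluorescence, which reduces noise and allows for differences in brightness.
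5. Fit exponentials from the time the voltage has settled, and report them as the labelled sensor's kinetics. Settling in 2 ms is negligible beside responses this slow.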